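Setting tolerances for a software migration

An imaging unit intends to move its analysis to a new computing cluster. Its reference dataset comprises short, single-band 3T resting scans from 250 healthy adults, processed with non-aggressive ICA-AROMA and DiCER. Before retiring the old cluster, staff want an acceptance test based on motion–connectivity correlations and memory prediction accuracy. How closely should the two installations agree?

A tolerance must allow for how much an installation disagrees with itself. For data of this type, ICA-AROMA reaches different components from different random starts, so cohort motion measures and prediction accuracy vary even on one machine. DiCER enlarges the variation, and five iterations can change the sign of mean QC-FC between runs. Comparing one output from each cluster can thus make a correct installation look faulty. A shared seed examines only one of the possible solutions.

To establish the baseline, fix the preprocessed inputs, exclusions and validation folds. On each cluster, perform about ten differently initialised ICA-AROMA runs, following each separately through nuisance regression, DiCER, filtering and connectivity estimation. For every run, calculate QC-FC as the across-participant correlation of each edge with mean framewise displacement. Record its mean, its distance dependence and memory prediction accuracy.

Tabulate the mean, minimum and maximum of each outcome by cluster. Base the acceptance tolerances on the old cluster's ranges, and investigate any new-cluster mean that falls outside them before approving the move.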